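Feeding cells carbon-13 acetate is meant to reveal which lipids they make. In trypanosome parasites grown with serum, sterols become labelled while fatty acids seem untouched, although similar amounts of acetate enter both. The new fatty acids are probably lost in a large pool, partly scavenged from the serum.

Notice what is general here. A measurement of the whole can conceal vigorous activity in a part.

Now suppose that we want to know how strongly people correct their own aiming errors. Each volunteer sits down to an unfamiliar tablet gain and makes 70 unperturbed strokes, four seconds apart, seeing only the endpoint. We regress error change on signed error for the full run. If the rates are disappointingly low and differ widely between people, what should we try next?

Ask what has gone into the pool. Our run contains two activities, and one coefficient for both can hide either. The settled strokes are our newly made lipid, and the strokes spent learning the gain are the material from elsewhere. Those early errors are large and fall on one side, so they control the regression and drag the rate down, by an amount that depends on each person's first guess.

The biochemist can switch to a radioactive tracer with almost no background. A more sensitive tablet won't help us, because the learning errors are real. But our trials come in order, so we can separate them.

Take each person's last ten errors and calculate a robust mean with its 95% confidence interval. Work backward, adding one trial and refitting each time. Stable trials tend to tighten the interval, while learning trials widen it. Choose the narrowest, confirm that the errors there are level and near zero, and estimate the rate by robust regression in that window alone.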